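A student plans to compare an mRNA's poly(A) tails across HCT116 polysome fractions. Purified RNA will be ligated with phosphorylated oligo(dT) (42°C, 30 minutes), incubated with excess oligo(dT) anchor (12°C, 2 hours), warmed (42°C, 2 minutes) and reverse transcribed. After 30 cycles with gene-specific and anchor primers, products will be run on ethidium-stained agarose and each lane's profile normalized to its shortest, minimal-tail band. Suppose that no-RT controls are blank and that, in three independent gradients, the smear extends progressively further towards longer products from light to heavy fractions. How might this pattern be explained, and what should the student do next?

Your assay tiles the tail with oligo(dT) and places the anchor at its far end, so product length should track tail length. The main question is whether something else could stretch the smear along the gradient.

Heavy fractions may contain more of this mRNA, and a brighter smear remains visible further up a gel even when its shape is unchanged. Normalizing to the minimal-tail band largely corrects this, provided the band is unsaturated and the smear is above background. To fool you, the light fractions would have to be faint enough to lose their upper smear, so compare the whole normalized profiles as well as their visible edges.

Thirty cycles could also distort those profiles. However, amplification favours short products, and internal priming by the anchor shortens them further, so abundant template reaching plateau would tend to work against your trend. Slowly migrating heteroduplexes could mimic it, but that requires substantial overcycling and is a less likely explanation for an orderly shift across fractions.

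The likeliest reading is that molecules carrying more ribosomes have longer tails. Long tails might promote initiation, or young transcripts might be heavily translated and then lose both ribosomes and tail with age. These data cannot separate those explanations. Next, the student should rerun light and heavy fractions with target input matched by qPCR and fewer cycles, including an oligo(dT)/RNase H-treated sample to confirm that the extra length is poly(A). If the shift persists, as I expect, a transcriptional shut-off time course would test the age explanation.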